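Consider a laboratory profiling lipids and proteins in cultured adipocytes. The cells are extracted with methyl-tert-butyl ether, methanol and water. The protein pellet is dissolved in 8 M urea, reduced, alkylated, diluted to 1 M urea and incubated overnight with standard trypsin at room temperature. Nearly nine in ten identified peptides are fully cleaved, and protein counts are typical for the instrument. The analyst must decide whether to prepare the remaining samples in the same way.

Cleavage statistics describe only the peptides that are recovered. They can therefore flatter a cool overnight digest of protein aggregated on silica beads by butanol/acetonitrile, where heat-stable rapid trypsin at 60 °C tends to identify substantially more proteins despite missing more cleavage sites.

Here, however, the pellet was dissolved in urea before the enzyme was added. There are no bead-bound aggregates to leave behind, and overnight digestion works well on such material. The analyst should accept the cleavage figure as an ordinary sign of good digestion and process the remaining samples unchanged.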